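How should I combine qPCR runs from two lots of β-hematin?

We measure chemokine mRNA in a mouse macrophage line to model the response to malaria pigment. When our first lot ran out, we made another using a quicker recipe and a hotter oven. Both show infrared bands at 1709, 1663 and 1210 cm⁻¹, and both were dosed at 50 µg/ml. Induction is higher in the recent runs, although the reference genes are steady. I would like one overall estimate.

The usual approach is to treat lot as a nuisance factor and pool the runs, but that assumes both lots are the same stimulus. Fast acidification, lack of stirring and hotter annealing favor aggregates of roughly 0.1 µm crystallites with those same infrared bands. Per microgram, they induce more chemokine mRNA than parasite-sized crystals. For scale, expect about a tripling of IFNγ-induced nitric oxide instead of a doubling, though this rests on a single mouse line.

Make a reference lot and measure the difference.

1. Dissolve 500 mg hemin in 100 ml degassed 0.1 M NaOH with 30 minutes of gentle stirring.
2. With the stirrer running, add propionic acid drop by drop over 20 minutes until the pH is about 4.
3. Switch off the stirrer and keep the mixture at 70°C for 18 hours.
4. Give it three washes of three hours in 0.1 M sodium bicarbonate, with water between them. Alternate methanol and water three times, then dry under vacuum over phosphorus pentoxide.
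5. Examine all three lots by scanning electron microscopy, requiring uniform 0.8–1.0 µm crystals. Do not skip this, since oversized crystals diffract sharply yet generally induce chemokines more weakly.
6. Measure the (031) and (131) peaks by Cu Kα powder diffraction, allowing for instrument broadening. Widths at half maximum should be near 0.3°, and about 0.8° signals nanocrystals. Replace lots that fail.
7. Run the lots together at 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ. Harvest RNA at matched times and calculate induction against the corresponding crystal-free wells. As a cross-check, divide 24-hour nitrite with crystals plus IFNγ by that with IFNγ alone.
8. Compare the validated lot with natural pigment at equal heme doses. Natural pigment can be more active than acid-precipitated material, though the evidence is slim and lacks size measurements, so your stronger lot is not necessarily an overestimate.

Report failed lots separately. Do not rescale them by surface area, which would greatly overcorrect.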